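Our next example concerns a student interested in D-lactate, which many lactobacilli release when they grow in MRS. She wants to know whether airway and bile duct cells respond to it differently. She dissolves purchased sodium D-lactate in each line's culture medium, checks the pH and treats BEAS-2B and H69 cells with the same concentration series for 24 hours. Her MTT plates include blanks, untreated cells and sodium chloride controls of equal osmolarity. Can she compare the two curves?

Begin by listing what actually went into the wells. Here it is culture medium and a pure salt, so yes, she can compare them in the ordinary way.

Why do I make you check? Had she supplied the lactate as spent MRS, she would also have been dosing with broth. A few percent of that can cut the BEAS-2B signal in half, while H69 needs something like ten times the amount. She would have had to dilute to well under 1% and find a dose at which both lines tolerated plain broth, since even a matched control is of little use once its cells are badly injured. But her lactate came from a supplier's bottle, and no MRS ever touched these cells.

So she subtracts the blank, divides by the blank-corrected untreated signal and multiplies by one hundred. She plots this against concentration, with the sodium chloride results alongside to show any osmotic effect. Then she compares the curves across independent repeats, reporting IC50 values with confidence intervals if the responses fall past halfway. Her design needs no change.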